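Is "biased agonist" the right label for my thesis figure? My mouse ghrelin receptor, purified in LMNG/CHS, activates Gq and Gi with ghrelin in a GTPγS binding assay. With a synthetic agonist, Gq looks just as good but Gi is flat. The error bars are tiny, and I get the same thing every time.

Not yet. Detergent, even with CHS, can abolish one ligand's coupling to one G protein and leave the other responses looking perfect. Reproducibility cannot reveal this, because every repeat uses the same micelles.

Put some of your preparation into lipid bicelles and redo both agonists with both G proteins, including new ligand-free baselines. If Gi comes back, the loss depended on the environment. If it stays flat there and in cells, your label has support. Meanwhile, caption it "no Gi activation detected in LMNG/CHS" and explain that the missing bilayer remains an untested cause.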